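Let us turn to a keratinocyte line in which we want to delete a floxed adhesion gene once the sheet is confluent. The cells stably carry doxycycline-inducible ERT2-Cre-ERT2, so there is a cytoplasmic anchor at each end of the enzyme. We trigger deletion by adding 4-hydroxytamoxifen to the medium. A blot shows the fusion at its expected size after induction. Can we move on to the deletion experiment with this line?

A quick verdict that two anchored ends spell failure would cost you a usable line. That worry belongs to light-released Cre with PhoCl and ERT2 on each side, which can photoconvert without recombining, possibly because it needs two cuts. There you would use full-length Cre followed by one PhoCl and two ERT2 domains. But our trigger is a ligand. It binds the anchors, and the protein enters the nucleus intact, with nothing to cut. So keep the line, induce, add the drug, and check deletion by PCR alongside a doxycycline-only control.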